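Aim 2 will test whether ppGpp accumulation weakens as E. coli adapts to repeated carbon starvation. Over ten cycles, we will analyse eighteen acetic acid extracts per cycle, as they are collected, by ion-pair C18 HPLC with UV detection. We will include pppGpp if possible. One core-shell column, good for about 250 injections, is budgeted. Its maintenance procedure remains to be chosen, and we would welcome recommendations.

Reviewer's comment: The hypothesis predicts a decline along the very axis on which the equipment accumulates use. A separating surface gradually acquires whatever its cleaning fails to remove, and analytes with an affinity for that coating can lose apparent signal while everything else seems healthy.

Here ppGpp can split as early as injections 30–50, during your second or third cycle. Divalent metals binding its phosphates are the probable explanation, although the evidence is indirect. Software that captures the sharp component and overlooks the flat one would hand you the adaptation you hope to find.

Please write in a wash with 50 mM EDTA, pH 8.0, on a column rated for that pH. Once per cycle is a reasonable initial frequency. Precede it with about 20 mL of 5% acetonitrile and follow it promptly with 30 mL, since EDTA precipitates in strong organic solvent. Restore the ion-pair loading afterwards. Track a ppGpp standard's area, width and symmetry every ten injections, because good ATP and GTP peaks cannot certify it.

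Please also budget for a strong anion-exchange column. Even on maintained C18, induced ppGpp may sit on a raised baseline and pppGpp may be missing. If extracts spiked at realistic concentrations fail, measure both in that separate run.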